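Dear Mara,

A microscopist naturally assumes that a falling correlation between two proteins means they are parting company. But at super-resolution, a scarce protein appears as faint, patchily labelled dots, and this noise probably drags the correlation down by itself. A measure of agreement can thus end up reporting how noisy its inputs are. Now to your plan.

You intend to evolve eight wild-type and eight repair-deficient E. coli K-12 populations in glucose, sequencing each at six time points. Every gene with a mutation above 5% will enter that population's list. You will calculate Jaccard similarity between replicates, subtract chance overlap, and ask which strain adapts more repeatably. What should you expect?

Your lists also admit scatter, and unequal scatter can pass for unequal agreement. Your stray dots are mutations seen only once. When private to one population, they enlarge the union but leave the intersection alone. I suspect the repair-deficient lines will have more, and look less repeatable even if their lasting changes aren't.

Neither your cutoff nor your chance correction prevents this. Unlike the microscopist, though, you can test the problem without new data. Count each mutation's appearances before grouping by gene. Compare the strains using all mutations, then using those detected at least twice. Report both, and rest claims about lasting parallelism on the second.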